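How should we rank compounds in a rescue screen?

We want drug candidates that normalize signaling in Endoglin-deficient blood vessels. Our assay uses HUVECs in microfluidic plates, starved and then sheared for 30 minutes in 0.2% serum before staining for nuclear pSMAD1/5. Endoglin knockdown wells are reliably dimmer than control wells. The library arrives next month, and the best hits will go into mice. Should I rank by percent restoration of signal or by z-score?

Check which direction counts as rescue before choosing either score. Your assay rewards raising pSMAD1/5, yet Endoglin-depleted cells with plentiful ligand can already have too much after a day of flow.

Medium BMP9 equals serum fraction times the undiluted level, roughly 0.5–15 ng/mL. Yours contains about 1–30 pg/mL, short of ALK1's half-maximal 50 pg/mL, which exaggerates the need for a ligand-capturing co-receptor.

Pilot unstarved control and knockdown wells in complete medium with 20% serum. Include static, 1 and 30 dyn/cm² conditions, ramp up the long high-shear runs, and read at 30 minutes and 24 hours. The likely outcome is no early gap and brighter knockdown wells late. Medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc should eliminate the extra brightness. Also see whether BMP9 alone closes the gap in your current assay.

If the reversal holds, screen at 24 hours in rich medium and rank by closeness to shear-matched controls. It is only thinly established in culture, so stain vessels from your mice before dosing them.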